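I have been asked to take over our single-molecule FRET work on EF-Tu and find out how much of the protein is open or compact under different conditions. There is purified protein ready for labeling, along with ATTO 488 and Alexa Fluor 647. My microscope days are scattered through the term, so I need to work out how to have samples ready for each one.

One big frozen batch is tempting, but thawing this labeled protein can unpredictably create a population at efficiency 0.9–1, even after flash-freezing in 25% glycerol. I could mistake that for compact protein. I will label small batches shortly before each session, keep them dark on ice, and measure them promptly. Frozen aliquots will be backups only. Since I cannot predict which will be affected, each must match my never-frozen GDP reference. If its fraction above 0.9 rises by more than fresh replicates vary, I will label new protein.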